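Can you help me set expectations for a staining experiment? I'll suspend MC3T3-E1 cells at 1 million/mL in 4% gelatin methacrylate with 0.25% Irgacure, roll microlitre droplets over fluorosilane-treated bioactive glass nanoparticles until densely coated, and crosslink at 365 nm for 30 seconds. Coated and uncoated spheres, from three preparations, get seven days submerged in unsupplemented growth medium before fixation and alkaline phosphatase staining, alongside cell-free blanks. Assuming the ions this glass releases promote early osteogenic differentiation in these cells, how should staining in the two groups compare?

The comparison depends on the coated cells staying fed, so the water-repellent shell deserves a moment's thought. To starve them, it would need to remain an almost continuous seal for days. A layer of particles rolled onto a droplet is porous and cracks readily, and once it is anchored on a gel and submerged, adsorbing serum proteins and reaction of the glass with water help to open wet paths through it. Oxygen passes through even unwetted gaps. Demand is also small: a one-microlitre sphere holds about a thousand cells, none more than roughly 0.6 mm from the surface. Modest exchange is enough, so both groups should remain viable.

That same contact with water releases glass ions right beside the cells. Without osteogenic supplements, uncoated MC3T3-E1 spheres should show only weak baseline alkaline phosphatase activity, and seven days is a reasonable time to see this early marker rise. Judged against their respective cell-free blanks, the coated spheres should show stronger, more widespread alkaline phosphatase staining than the uncoated spheres.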